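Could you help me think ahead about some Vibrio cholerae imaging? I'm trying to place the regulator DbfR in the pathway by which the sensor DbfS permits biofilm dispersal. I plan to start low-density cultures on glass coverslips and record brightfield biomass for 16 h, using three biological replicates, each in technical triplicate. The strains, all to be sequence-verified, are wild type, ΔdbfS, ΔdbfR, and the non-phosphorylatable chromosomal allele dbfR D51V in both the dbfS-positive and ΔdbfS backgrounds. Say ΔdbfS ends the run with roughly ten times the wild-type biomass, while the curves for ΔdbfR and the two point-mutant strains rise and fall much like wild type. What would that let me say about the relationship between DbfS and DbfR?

I picture a cell settling on the glass, dividing, making matrix and then, as the culture becomes crowded, leaving. It is imaged where it grows, with no wash or transfer to disturb that decision. Nutrients and oxygen decline, but every strain meets similar conditions. Could the point mutants finish low simply because they never grow or attach properly? Their curves rise like wild type before falling, so they evidently build biofilms and then disperse.

Next I wonder whether D51V destabilises DbfR. A cell with no usable protein would behave like ΔdbfR, and these curves could not distinguish that from intact, unphosphorylated protein. However, the loss would have to be severe enough to erase a tenfold phenotype by itself. Receiver domains usually remain folded when the acceptor aspartate is replaced, so I think that is the less likely explanation. Even if it happened, disabling DbfR would still have suppressed ΔdbfS, leaving the pathway order unchanged. A blot in both backgrounds would support the narrower claim about phosphorylation, bearing in mind that any autoregulation could also alter abundance.

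The decisive cell is the one lacking DbfS. With normal DbfR it stays in the biofilm, whereas with D51V it leaves on schedule. Since cells without DbfR also leave normally, dispersal does not need DbfR. Rather, active DbfR prevents it.

I would therefore conclude that DbfR acts genetically downstream of DbfS, and that DbfS permits dispersal by keeping DbfR inactive. The likeliest reading is that phosphorylated DbfR maintains the biofilm and that DbfS acts as its net phosphatase under these conditions, with another kinase or a small phosphodonor supplying phosphate when DbfS is absent. Direct dephosphorylation would remain a model until tested biochemically, but the ordering is well supported.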